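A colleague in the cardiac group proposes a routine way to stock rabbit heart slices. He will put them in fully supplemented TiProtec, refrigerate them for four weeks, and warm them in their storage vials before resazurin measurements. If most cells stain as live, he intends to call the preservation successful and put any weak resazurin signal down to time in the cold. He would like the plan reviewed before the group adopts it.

Time may not be the only cause of a weak signal. TiProtec's iron chelators depress resazurin reduction in human lung slices stored cold for three to four weeks and rewarmed in that solution, and live/dead staining can overlook this. For heart, regard it as a possibility.

He should divide one heart's slices among complete solution, solution without deferoxamine and LK 614, and complete solution washed out before rewarming. After four weeks, he should assay them at the normal time of use. If heart is affected, omission will beat his original recipe. The group should adopt whichever condition is most active, retaining the chelators in a near tie.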